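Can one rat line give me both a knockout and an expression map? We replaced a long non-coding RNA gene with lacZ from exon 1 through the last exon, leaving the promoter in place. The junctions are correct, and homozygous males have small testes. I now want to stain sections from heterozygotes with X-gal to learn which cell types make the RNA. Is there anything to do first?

Most people trust the retained promoter and read blue cells as expression, but a deletion can cause a phenotype while its reporter stays silent. Mouse Hotair behaves this way when almost entirely replaced from exon 1, yet reports faithfully when replacement begins in exon 2. That evidence covers one locus, so your allele is simply unvalidated. Stain a few heterozygotes beside wild types and a proven lacZ line, and compare with in situ hybridization on age-matched wild-type testes. If only your reporter fails, keep it for phenotyping and map the RNA directly.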